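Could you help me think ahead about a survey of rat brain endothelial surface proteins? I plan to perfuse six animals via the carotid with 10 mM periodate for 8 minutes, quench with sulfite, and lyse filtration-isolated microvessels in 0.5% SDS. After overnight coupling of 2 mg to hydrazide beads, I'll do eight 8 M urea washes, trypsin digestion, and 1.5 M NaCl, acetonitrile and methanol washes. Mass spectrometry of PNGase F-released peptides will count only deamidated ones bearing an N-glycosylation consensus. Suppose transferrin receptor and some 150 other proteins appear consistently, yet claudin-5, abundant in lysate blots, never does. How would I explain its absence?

Your method asks more of a protein than abundance. It needs a glycan that periodate can reach and oxidise, and that glycan must be N-linked to a tryptic peptide that PNGase F can release and the mass spectrometer can identify.

Before interpreting an absence, I would consider whether the list reflects that chemistry at all, since sticky proteins or those with pre-existing carbonyls could also end up on the beads. Urea removes most adsorbed protein, however, and digestion followed by salt and solvent washes removes most remaining unanchored peptides. Anything attached through a protein carbonyl stays attached during PNGase F treatment. A contaminant would have to survive all this and also be deamidated at an N-X-S/T sequon. That could account for an occasional entry, but hardly for 150 reproducible proteins. Recovering transferrin receptor, a glycoprotein of the luminal surface, also fits successful labelling.

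Claudin-5 is a small protein with four membrane spans and two short extracellular loops, and those loops lack an N-glycosylation site. It therefore yields no peptide that meets your criteria, however strong its band on a blot. Its position within tight junctions might limit reagent access, but you don't need that explanation, because it would be missed even if fully exposed.

Claudin-5 is absent because it is not N-glycosylated, making it an expected negative in a survey of accessible N-glycoproteins.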